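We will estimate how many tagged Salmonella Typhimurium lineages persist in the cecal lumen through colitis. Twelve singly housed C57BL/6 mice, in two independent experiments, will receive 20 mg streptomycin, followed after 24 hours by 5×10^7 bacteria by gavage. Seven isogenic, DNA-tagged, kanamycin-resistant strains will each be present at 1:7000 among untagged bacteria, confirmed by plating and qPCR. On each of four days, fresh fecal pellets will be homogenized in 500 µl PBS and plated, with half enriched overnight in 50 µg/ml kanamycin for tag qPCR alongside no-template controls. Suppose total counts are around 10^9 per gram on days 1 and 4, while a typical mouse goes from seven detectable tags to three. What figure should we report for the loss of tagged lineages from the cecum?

If this figure turned out wrong despite clean controls, I would suspect that a tag was still in the cecum but never reached the qPCR. Neither the inoculum check nor the no-template controls would reveal that, so I'll work backwards through the sampling.

Could a tag miss the pellet by chance? Each starts with about 7,000 cells in the gavage. At 10^9 bacteria per gram, half of a roughly 20 mg pellet holds 10^7 bacteria, or about 1,400 per tag at the original frequency. Even a scant 5 mg sample from a colitic mouse supplies about 350. A lineage would have to fall a hundredfold or more to be missed regularly, and kanamycin enrichment of isogenic strains should preserve their proportions reasonably well. A few very rare survivors could escape detection, but ordinary sampling won't remove four of seven tags.

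Could feces misrepresent the cecum? Cecal contents are mixed and continually feed the colon, so a lineage persisting in the lumen at appreciable frequency should be shed. Bacteria hidden in tissue could be missed, but the question concerns the lumen. Single housing also prevents mice from exchanging tags. Testing cecal contents at necropsy would confirm the match, though I wouldn't expect it to change the result much.

Finally, similar totals on days 1 and 4 don't contradict lineage loss. The population can crash during inflammation and regrow from the survivors, restoring the count without restoring the tags. The day 2 and 3 plates may catch that dip.

I would report that a typical mouse lost four of seven tagged lineages, about 57%, between days 1 and 4, with about 43% persisting, as measured by fecal detection. That indicates a severe luminal bottleneck. It is a fraction of lineages, and the fraction of bacteria eliminated would be far greater.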